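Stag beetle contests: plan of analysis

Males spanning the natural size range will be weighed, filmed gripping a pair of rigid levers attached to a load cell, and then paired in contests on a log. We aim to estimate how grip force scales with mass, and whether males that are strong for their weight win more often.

Fixed levers may force smaller mandibles wider, so raw residuals could confuse strength with opening angle. After adjusting for misalignment, leverage and grip position, we will divide forces by the fraction of maximum expected at each angle and refit against mass. Because the assumed curve can itself skew scaling, we will compare beetle-specific models with pooled optima, size-specific optima, and pooled optima plus size-dependent stress or curve shape. If exponents diverge and no model peaking within observed angles clearly predicts held-out grips best, we will report their range and analyse wins under each.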